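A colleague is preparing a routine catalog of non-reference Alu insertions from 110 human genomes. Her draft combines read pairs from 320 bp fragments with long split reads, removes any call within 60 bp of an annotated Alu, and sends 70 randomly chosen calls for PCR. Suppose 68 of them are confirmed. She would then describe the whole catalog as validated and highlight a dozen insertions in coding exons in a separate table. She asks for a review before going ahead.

Such a result would support the bulk of the catalog, but it would say little about the exon table. In human genomes, Alu candidates near 7SL RNA annotations are often false, and seventy random picks could easily include none of them. The basis is limited to PCR of gene-interrupting candidates with no matched comparison, but it bears directly on the calls she plans to highlight. Her filter does not reach these sites, because RepeatMasker labels 7SL as srpRNA despite its kinship with Alu.

The uniform 60 bp pad also needs changing. Pairs that look like insertion support flank reference Alus, something established by reading alignments rather than scoring errors, and the pad for them should be a fragment wide. Long split reads span the junction, and they give low overall error without any such pad.

For the paired data, she should mask 320 bp on both sides of each annotated Alu. She should keep a call only if, with all 110 genomes pooled, at least two fragments support its 5′ breakpoint and two support its 3′ breakpoint. For the long split reads, she should drop the pad and require one fragment over either breakpoint. She should then combine calls lying within 100 bp, favouring split-read positions, and strike out every candidate within 200 bp of 7SL. That last step takes only a small share of the list. The widths are practical starting points, with an unmeasured loss of real insertions.

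Unless she uses the setup behind those widths, Illumina and 454 reads aligned with Mosaik to NCBI36, she should also chart unmasked candidate density against distance to 7SL and Alu, once per evidence type. Any pile-up should appear near the annotations. She should PCR a few of its calls and mask its full extent if they fail.

I recommend refiltering, drawing the random 70 from the new catalog, and testing the remaining exon candidates in their own PCR run. Only those that pass should go in the table.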